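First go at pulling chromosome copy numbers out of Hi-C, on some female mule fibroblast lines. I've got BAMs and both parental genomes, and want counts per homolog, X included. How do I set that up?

I'd realign to both genomes together and measure binned read depth per homolog, since BAMs aligned only to horse will undercount donkey.

- Recover paired reads with samtools collate and fastq. Concatenate the assemblies with distinct chromosome prefixes, dropping any Y.
- Align with bwa mem -SP5M, then parse and deduplicate with pairtools. Count each end with MAPQ of at least 30 separately, including those whose mate is ambiguous.
- Use 500 kb to 1 Mb bins, mask repeats and poorly mappable regions, and correct for GC, restriction site density and mappability. Avoid balanced matrices, because balancing removes the copy number signal.
- Scale each parent's median autosomal bin to one copy, then take chromosome medians and segment with DNAcopy to catch partial changes.
- For the X, use only interchromosomal (trans) pairs with MAPQ of at least 30 at both ends, excluding pairs joining the two Xs. Divide the horse/donkey X ratio by the pooled autosomal ratio from those pairs, omitting aneuploid chromosomes. If inactivation is skewed, cis pairs can inflate the inactive X by different amounts per line, so normalising to a reference line may not help.

Expect 63 chromosomes, 32 from horse and 31 from donkey. Fusions and rearrangements mean the numbering doesn't correspond, so compare homologs by syntenic blocks. Values near zero or two indicate loss or gain, and intermediate ones may be mosaicism.

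The X bias may differ with species and protocol, and trans counts may not be immune. Confirm modest imbalances with roughly 1x genomic sequencing, or about 20 metaphase spreads, which also reveal the tetraploidy that relative depth misses.

If the assemblies differ greatly in quality, use SNP-masked horse with SNPsplit instead, though you'll lose donkey chromosome structure.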